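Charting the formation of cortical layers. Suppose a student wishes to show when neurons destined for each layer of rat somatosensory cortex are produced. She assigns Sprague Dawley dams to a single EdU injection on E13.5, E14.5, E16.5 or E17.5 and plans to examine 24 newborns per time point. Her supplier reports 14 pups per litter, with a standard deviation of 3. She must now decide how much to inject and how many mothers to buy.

Set the dose at 25 mg/kg before counting animals. The customary 50 mg/kg comes from BrdU work and from experiments lasting hours. When gestation continues, EdU has time to injure the descendants of labeled cells, and amounts above about 25 mg/kg can reduce the number of offspring. A supplier's average may then overstate the harvest. Buying extra mothers merely compensates for an avoidable loss, since sensitive click detection reveals neurons at 10 to 25 mg/kg, where litter size changes little.

The student can now provisionally take the treated mean m to be 14. For about 95% assurance, she requires nm − 1.645s√n ≥ 24, where n is the number of dams and s is 3. Two dams give a lower bound of 21 and three give about 33, so she needs three per time point, or twelve altogether.

The dose boundary rests on limited evidence. She should therefore buy in installments, count the first newborns, and verify that early injections mark deep layers and late ones mark upper layers. Small, brightly labeled litters call for a dose nearer 10 mg/kg.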